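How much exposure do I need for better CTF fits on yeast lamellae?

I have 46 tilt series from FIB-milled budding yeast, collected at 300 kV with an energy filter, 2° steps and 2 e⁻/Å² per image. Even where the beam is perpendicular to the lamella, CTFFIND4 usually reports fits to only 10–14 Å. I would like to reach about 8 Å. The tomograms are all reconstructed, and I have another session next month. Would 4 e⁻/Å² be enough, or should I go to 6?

Your fits vary by 4 Å at identical exposure, and you haven't mentioned how thick those areas are. On lamellae, fitted resolution tracks local thickness, probably because a thick slab spans a range of defocus values that washes out the outer Thon rings. Between about 1 and 9 e⁻/Å², extra dose raises the confidence score of untilted images but barely extends their fits, so neither 4 nor 6 is likely to get you there.

Try milling thinner, using your existing data to set the target.

1. From each series, take the image at zero tilt relative to the lamella and record score and fitted resolution separately.
2. Measure local thickness in its tomogram, and plot fitted resolution against it.
3. Mill to the thickness corresponding to 8 Å. If your points don't reach that far, start below about 180 nm, which is an averaging guideline and no established CTF threshold.
4. Confirm that the new lamellae are thinner and fit further, since the relationship is only correlational.

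Compare exposures only at matched thickness, and don't mistake a higher score for finer resolution.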